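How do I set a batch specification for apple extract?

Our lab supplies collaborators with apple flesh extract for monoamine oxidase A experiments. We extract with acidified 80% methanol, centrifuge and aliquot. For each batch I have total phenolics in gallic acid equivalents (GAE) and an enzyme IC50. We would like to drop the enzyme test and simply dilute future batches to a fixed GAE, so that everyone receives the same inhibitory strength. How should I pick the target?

First establish whether GAE tracks everything that inhibits. Extracts like yours retain thaumatin-like protein, on the order of a few tenths of a milligram per gram of flesh, and the protein fraction is itself a monoamine oxidase A inhibitor. Batches with equal GAE could therefore differ in strength. Do the following on several batches.

1. Load extract representing 20–35 mg of flesh on reducing 15% SDS-PAGE, with sample buffer as a control. Expect a Coomassie band near 33 kDa, although the predicted mass is about 26 kDa. Confirming its identity needs mass spectrometry.

2. Quantify protein by Bradford and phenolics by Folin–Ciocalteu. Compare the Bradford value with band intensity, because polyphenols interfere.

3. Separate the components, which is the essential step. Inject 1 mL onto a 120 mL Superdex 75 column running 20 mM Tris-HCl, pH 7.8, with 100 mM NaCl at 1 mL/min. Follow absorbance at 280 nm and collect protein around 0.6 column volumes.

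4. Continue collecting for polyphenols around 0.9 and 1.3 volumes. Release the last pool with 1 mL of 1 M NaOH and neutralise it immediately, since alkali degrades phenolics.

5. Verify that these pools have no band, and measure their GAE again.

6. Assay crude extract and all fractions against matched buffer blanks, using protein units for the protein and GAE for the polyphenols.

7. Estimate the protein's share as crude IC50 × (moles of protein per mole of GAE) ÷ protein IC50, with the IC50s in µM GAE and µM protein respectively. This assumes additivity, which may fail, so rely on the measured effect of removal and do not use it as a correction.

If protein contributes, either remove it routinely and validate a GAE target on the cleaned material, or keep specifying whole-extract activity by enzyme assay. Your own checks matter, because the evidence is from a single cultivar in vitro, and polyphenols bound to the protein may explain some of its activity.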